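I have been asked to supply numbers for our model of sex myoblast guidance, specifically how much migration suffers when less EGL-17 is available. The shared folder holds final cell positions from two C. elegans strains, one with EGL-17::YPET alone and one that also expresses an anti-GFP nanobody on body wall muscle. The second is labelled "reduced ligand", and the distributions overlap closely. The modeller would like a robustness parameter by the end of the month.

If I fit these data, the model will say that guidance hardly depends on supply. But "reduced ligand" is only a label. Muscle Morphotrap handles Wnt and still fails to capture visible EGL-17::YPET, for unknown reasons. I need a reduction that I can see and measure.

I will use the receptor as the binder. It must be EGL-15(5A), since 5B mediates LET-756 signalling. Muscle suits the job because it lies nearby and normally accumulates no ligand. I will insert a single copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour using Cas9 and a self-excising cassette, then cross in the tagged ligand and Phlh-8>2x mTurquoise2::PH for cell outlines.

Everything hangs on capture, so spinning disk imaging comes next. I will subtract gut autofluorescence using a channel excited at 445 nm and collected near 642 nm. Muscles near the source should carry ligand with the sink and none without it. The tag ought not to matter, but the precedent is mNeonGreen, so I must see this with YPET. I will also look for muscle abnormalities, in case the receptor signals or binds something else.

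Then I can score both myoblasts after migration should have ended, staging by the vulva or gonad. Correct means centred over the uterine cells and P6.p. I expect around half to miss, mainly posteriorly and occasionally dorsoventrally.

For depletion, I will take only correctly placed cells from each strain, because a stranded cell could be dim merely from being far away. I will quantify ligand within each outline in z-projections, preferably with a photon-counting camera, and run Mann–Whitney tests separately at the one-cell and eight-cell stages. Both should show a drop.

The modeller gets the measured reduction and the positions, described as partial depletion in larvae. If she needs a no-dispersal condition, that calls for membrane-tethered EGL-17.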